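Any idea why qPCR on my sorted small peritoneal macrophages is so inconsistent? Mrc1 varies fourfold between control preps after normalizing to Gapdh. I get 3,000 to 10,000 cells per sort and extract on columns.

My best bet is that you're getting too little RNA, with variable recovery from the columns. That many cells gives a few nanograms to perhaps a few tens, and losses or degradation can push Mrc1 into the noisy range. Your raw Cts are the quickest check. If Mrc1 is above about 32, technical replicates differ by more than half a cycle, or the outliers are your smallest sorts, input is the likely problem.

I'd sort a fixed number, say 3,000 cells, straight into 350 µl RLT Plus with beta-mercaptoethanol in low-bind tubes, then vortex and freeze on dry ice. Keep the sorted volume small so the buffer isn't diluted. Extract all samples together on micro columns with genomic DNA removal and carrier RNA, elute in about 14 µl, and reverse transcribe all you can with a mix containing random primers. Don't bother with the NanoDrop at this level.

If replicates are tight and Cts comfortable, look next at what you're sorting. The F4/80-low MHCII+ gate can include DCs and newly arrived monocytes, and contaminating large macrophages contribute plenty of RNA but little Mrc1. Gate on CD115 and ideally CD226, exclude Ly6C-high and Tim4+ cells, and keep everything cold because CD115 is readily lost. In resting mice, the CD11c+ part of the CD115+ gate still includes probable DCs, so check whether its share tracks your Mrc1 values. If so, sort only the CD11c-negative cells, accepting that you'll lose some macrophages. Running Gata6 on your existing cDNA will flag large macrophage contamination.

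Gapdh itself is the third suspect, since it shifts with macrophage metabolism and has pseudogenes that amplify from genomic DNA. Run a no-RT control and two more references, such as Rplp0 and B2m. If the spread collapses with those, use their geometric mean.

To separate technique from biology, split one pooled sort into three tubes and process them independently. If they agree, the variation lies in the mice or sorts, so match age, sex and handling time. If they don't, switch to a direct lysis kit with targeted preamplification, or measure CD206 by flow if protein would answer your question.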